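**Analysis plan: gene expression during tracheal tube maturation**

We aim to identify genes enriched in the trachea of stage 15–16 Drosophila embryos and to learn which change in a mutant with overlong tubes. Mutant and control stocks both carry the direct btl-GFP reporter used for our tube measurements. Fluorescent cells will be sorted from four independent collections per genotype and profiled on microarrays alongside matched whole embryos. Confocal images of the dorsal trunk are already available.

**Choice of label.** We will not rely on btl alone for any claim of tracheal specificity. Its activity extends to midline, amnioserosa, lateral ectoderm and endoderm, and sorting discards the anatomy that distinguishes these in images. Subtracting a midline profile would leave the other three. We will therefore evaluate a second label intended to overlap with btl only in trachea. Because the relative effects of reporter breadth, gating and measurement are not established, both single and double labelling will undergo the checks below.

**Expression survey.** Whole embryos of both genotypes will be imaged at high gain at both stages, and all fluorescent tissues will be recorded.

**Pilot.** Three gate stringencies will be compared by qPCR. We will calculate sorted-to-whole-embryo ratios for tracheal markers, markers of every other recorded tissue, and a marker of an unlabelled tissue such as muscle.

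**Decision rules.** An exclusively tracheal transcript should be enriched by about p/f, with p and f denoting the tracheal fractions of RNA in the sort and the embryo. A pure population supplying a tenth of embryonic RNA would thus give about tenfold. We will not convert trachealess ratios into purity, because expression elsewhere and array compression depress them. Residual muscle signal will prompt tighter gates. Off-target enrichment comparable to tracheal enrichment will prompt a change of label.

**Profile audit.** Genes will be binned in steps of 0.5 log2 signal. Within each bin we will count in situ annotations for trachea, ubiquitous expression, other tissues and no expression, allowing for false negatives in the last class. With btl alone, something like half the detected genes with known patterns could belong outside trachea and midline.

**Reporting.** If enrichment remains modest, samples will be termed reporter-positive. The comparison of mutants with controls will still proceed, since mixtures can reveal useful differences, but candidates will be assigned to trachea only after staining.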